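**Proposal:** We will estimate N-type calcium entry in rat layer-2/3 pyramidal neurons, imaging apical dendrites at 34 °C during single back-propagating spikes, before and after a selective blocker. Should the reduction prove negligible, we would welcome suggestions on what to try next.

**Review:** This equates a drug's effect with its target's contribution, although any other action on the readout gets counted too. In leukemia cells, an antioxidant can appear to abolish a compound's protection when the combination is simply lethal.

The extra action here could be on spike duration. In mouse layer-5 dendrites, N-type block can remove the drive to BK potassium channels, widening the spike and even increasing calcium. A flat result might therefore conceal substantial N-type entry.

The literature is divided and your cells may differ, so test this suspicion next. For this blocker and any replacement, image voltage where you image calcium, at 20 kHz in eight to ten cells. If the spike widens just after its peak, block BK with 1 μM iberiotoxin and retest. A calcium reduction that emerges against iberiotoxin alone would support masking through BK.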